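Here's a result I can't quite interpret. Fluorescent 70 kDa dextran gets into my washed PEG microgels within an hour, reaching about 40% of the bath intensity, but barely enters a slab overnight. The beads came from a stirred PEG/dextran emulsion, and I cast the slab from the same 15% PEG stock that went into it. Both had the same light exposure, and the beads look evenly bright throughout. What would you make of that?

Most likely the beads are a looser network than the slab, because sharing a stock doesn't mean they cured at the same composition. In a PEG/dextran emulsion, water moves between the phases, so the droplets can end up above or below 15%. If you stirred hard and cured at once, the phases may have been partly homogenized, leaving the beads nearer the whole mixture's lower PEG concentration. Initiator and any small crosslinker also escape into the dextran phase, which can leave the beads undercrosslinked and prone to swelling. Some dextran also stays in the droplets and may open up the network. The even brightness fits a loose mesh or pores too small to resolve.

The other serious candidate is distance. Penetration grows with the square root of time, so overnight buys only about four times the depth reached in an hour. A probe that just fills a bead of 25 µm radius in an hour might travel only around 100 µm into an identical slab, which could look like barely entering.

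To tell these apart, cut the soaked slab and immediately image the cross section. An edge near 40% of bath intensity that fades inward means similar material and slow diffusion. An edge that stays well below that means the slab really excludes the probe. Swell both samples in the same buffer first, and use a confocal section through the middle of large beads, since out-of-focus bath light can make a bead that excludes dextran look partly filled. A 2 MDa fluorescent dextran is a useful control for that background.

If you want a slab that represents equilibrated droplets, make the complete emulsion, including crosslinker and initiator, spin it into two layers in the dark, and cast the PEG-rich one, normally on top. That layer may be too concentrated to match beads cured straight after hard mixing, so also cast a dextran-free slab at the overall PEG concentration. Make them 100 to 200 µm thick so that they equilibrate sooner. If instead you want tighter beads, raise the overall PEG or the crosslinker in small steps. More concentrated dextran draws water out of droplets at equilibrium, but may not help with hard mixing and an immediate cure. Should both slabs still disagree with the beads, rely on permeability measured in the beads themselves.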